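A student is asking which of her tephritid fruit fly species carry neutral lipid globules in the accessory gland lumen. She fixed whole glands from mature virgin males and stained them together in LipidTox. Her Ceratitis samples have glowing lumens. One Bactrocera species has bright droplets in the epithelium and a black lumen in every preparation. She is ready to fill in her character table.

Writing "absent" could mistake a property of the wall for a property of the secretion. Dye travels from bath to epithelium to lumen, and bright epithelial droplets prove only the first leg. A blocked second leg and a globule-free lumen therefore give identical pictures, however many males she stains.

It follows that she should write "unknown" and bypass the wall by puncturing glands and restaining. Lipid-stained globules mean present. Absence requires retained, exposed secretion that stays dark with both LipidTox and a chemically different dye, plus no comparable globules under differential interference contrast.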